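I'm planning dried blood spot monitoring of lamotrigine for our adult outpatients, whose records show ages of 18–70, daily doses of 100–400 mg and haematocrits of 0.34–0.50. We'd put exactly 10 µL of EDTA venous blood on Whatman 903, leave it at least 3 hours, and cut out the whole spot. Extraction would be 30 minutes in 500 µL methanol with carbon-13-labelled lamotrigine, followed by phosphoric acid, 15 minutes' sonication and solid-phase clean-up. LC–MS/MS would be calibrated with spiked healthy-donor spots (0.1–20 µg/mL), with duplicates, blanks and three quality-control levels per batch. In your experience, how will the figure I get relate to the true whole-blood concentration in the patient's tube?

Your figure should closely match the whole-blood concentration in the tube, within ordinary assay error of roughly 10–15%, and you shouldn't need a correction factor.

The first thing I'd wonder about with dried spots is haematocrit, since your patients won't all match the donor. Blood with more red cells is more viscous and spreads less, so a fixed-size punch holds more of it and reads high. But you're pipetting exactly 10 µL and cutting out the whole spot, so all the drug goes into the tube however far it spreads.

Could haematocrit still alter extraction? A denser spot can release drug less readily, and an internal standard added in the solvent wouldn't correct for what stays on the paper. To matter, though, recovery would have to change appreciably between 0.34 and 0.50. That is a modest range, with a healthy donor probably near the middle, and you're extracting a small, stable, methanol-soluble drug in fifty times the blood volume, followed by acid and sonication. I'd expect any difference to be a few percent, too little to change a dosing decision.

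Losses common to all spots cancel because the calibrators go through the same process, and the labelled lamotrigine corrects for clean-up losses and ion suppression. Doses of 100–400 mg usually give roughly 1–15 µg/mL, comfortably within your curve. You can report the result directly as the whole-blood lamotrigine concentration.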